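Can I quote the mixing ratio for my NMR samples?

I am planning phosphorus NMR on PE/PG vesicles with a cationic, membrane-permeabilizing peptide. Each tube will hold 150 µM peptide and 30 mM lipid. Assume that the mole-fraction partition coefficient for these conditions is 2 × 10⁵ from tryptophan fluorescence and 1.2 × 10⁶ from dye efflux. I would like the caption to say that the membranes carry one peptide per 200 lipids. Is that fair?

Yes, and a short calculation shows it. The fraction of peptide on the membrane is L/(L + W/K), where L is lipid concentration, K is the partition coefficient and W is 55.3 M for water. Your smaller coefficient puts W/K at about 0.28 mM. With 30 mM lipid you are more than a hundred times above that, so about 99% is bound. The larger coefficient only pushes this closer to 100%.

Two such different coefficients would deserve attention in a dilute suspension, with lipid near or below W/K. L18W-PGLa on POPE:POPG is an example: its leakage-based coefficient reaches about eight times the fluorescence-based one, and by fluorescence around half the peptide can still be free at 1 mM lipid. In that regime you would separate out the vesicles and assay the solution before trusting either number.

In your tubes, both numbers lead to about 0.005 bound peptide per lipid, so settling which is better would leave the caption unchanged. Go ahead and write 1:200.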